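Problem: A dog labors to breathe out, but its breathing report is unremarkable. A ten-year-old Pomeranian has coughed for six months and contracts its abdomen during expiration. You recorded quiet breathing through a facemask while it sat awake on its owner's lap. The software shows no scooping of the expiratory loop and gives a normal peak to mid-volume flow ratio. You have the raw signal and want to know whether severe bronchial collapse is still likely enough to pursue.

Likely cause: Recordings like this can arise when a severely affected dog drives out most of its air early, probably with its abdominal muscles, and then exhales very slowly. The slow phase may fill around three quarters of expiration while adding little volume. The loop consequently shows mostly the fast phase, where mid-volume flow is still high.

Remedy: Return to the raw signal and measure it against time. Avoid breaths that have been resampled by volume.

1. Choose five to ten consistent breaths and confirm that the baseline is at zero. Even a small offset distorts volume over a long expiration.
2. Measure expiratory time, Te, up to the next sustained inspiration. Stopping at the first flicker across zero can remove the very phase you need.
3. Graph flow against time and mark 25% of peak expiratory flow. Time the stretch from the downward crossing after the peak to the end of expiration, and divide by Te. Flag this low-flow fraction if it exceeds 0.14.
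4. Graph the unexhaled volume, V(t), against time, looking for a steep fall that levels off. Compute 100 × ∫V(t)dt/(tidal volume × Te) across expiration. Constant flow yields 50%. Flag 31% or less.
5. Divide peak expiratory flow by peak inspiratory flow. A raised ratio, often well above one, supports the finding, although classic obstruction would suggest a fall.
6. Base your report on the dog's medians, and review the traces if the indices conflict or are borderline. Make sure the slow phase recurs and is not a leaking mask or a rest between breaths.

Cautions: The ratio of expiratory to inspiratory time is a poor substitute, because healthy and affected dogs overlap. Retain the loop as a secondary view, since bronchitis may scoop it. The thresholds are provisional, with unknown accuracy in milder disease, in large breeds and against other causes of cough. Test them against blinded bronchoscopy in your own patients, and do not dismiss collapse after a normal result.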